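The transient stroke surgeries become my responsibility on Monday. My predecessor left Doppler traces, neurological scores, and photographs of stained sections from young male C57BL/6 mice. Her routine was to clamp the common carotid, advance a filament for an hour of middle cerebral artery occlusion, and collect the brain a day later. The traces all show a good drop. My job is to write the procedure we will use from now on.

What stands out is the clamp combined with this strain. Around half of C57BL/6 mice have no basilar route into the posterior cerebral artery, so even temporary carotid closure can kill hippocampus and thalamus. That makes a lesion about twice as large and worsens the neurological score. Her reassuring traces only sampled middle cerebral territory.

My procedure will therefore forbid ties or clips on the common and internal carotids during occlusion. I will enter by the external carotid stump, controlling bleeding with suture tension. Two further requirements go with this. The pterygopalatine artery must be temporarily tied, or collateral blood will keep the ischemia shallow and variable. The coating must be just 1.5 mm long, so that it spares the posterior artery's origin. For 20–26 g animals, the diameter will be 0.23 mm.

I will require a flow reduction exceeding 80% and undo the tie after withdrawal. Since other groups report mixed outcomes, I will compare her posterior sections with my first ones before finalizing anything.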